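Mutating the binding sites in a gene's control region is supposed to reveal what each regulatory protein does. When loss of a site silences the gene, its protein looks like an activator. Yet it may merely hold off a repressor, in which case destroying the repressor's sites too brings expression back.

Depleting immune cells can be similarly deceptive. Infected mice missing either CD4 or CD8 T cells can die more often than mice missing both. The reason is unknown, though one subset may become harmful without the other. In each field, a second removal exposes a capacity that the first seemed to rule out.

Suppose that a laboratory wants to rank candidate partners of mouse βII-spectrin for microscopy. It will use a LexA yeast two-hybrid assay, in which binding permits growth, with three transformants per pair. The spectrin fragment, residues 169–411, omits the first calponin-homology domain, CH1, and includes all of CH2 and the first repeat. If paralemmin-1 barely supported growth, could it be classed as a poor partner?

The ranking would rest on a single stopping point in the trimming. Whatever survives a partial removal can hold the remainder back, so a feeble signal need not mean a feeble capacity. Dropping CH1 is like the single mutation or single depletion, while CH2 could still harbour the equivalent of the repressor. The laboratory would risk demoting a promising candidate.

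The resemblance is only one of logic, but for this pair the obstacle has been located. Removing CH1 is insufficient, and also deleting the first CH2 helix turns weak activity into strong activity, probably because the helix masks binding. The laboratory should add residues 185–411, a fragment that starts inside the domain on purpose. It should test every candidate with both fragments on 0–200 mM 3-aminotriazole, a growth inhibitor that separates weak signals from strong ones, including 1, 2, 5 and 10 mM, and only then draw up its ranking.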